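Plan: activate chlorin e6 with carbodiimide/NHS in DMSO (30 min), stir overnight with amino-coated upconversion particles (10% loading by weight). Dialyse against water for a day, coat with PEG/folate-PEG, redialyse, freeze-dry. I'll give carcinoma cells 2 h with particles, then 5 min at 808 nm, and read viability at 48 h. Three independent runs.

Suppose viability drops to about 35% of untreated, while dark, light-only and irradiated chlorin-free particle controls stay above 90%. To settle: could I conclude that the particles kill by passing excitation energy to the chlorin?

The controls show that substantial killing needs both irradiation and the chlorin-bearing preparation. Even if dark toxicity, light and particle heating each independently cost 10%, viability would remain above 70%, far from 35%. The question is whether adding chlorin introduces another route to light-dependent death.

One possibility is that chlorin leaves the particles before irradiation. Carbodiimide/NHS coupling to amines forms amide bonds, which hydrolyse negligibly in two hours, even at an endosomal pH near 5. Dialysis against water may leave some adsorbed chlorin that later moves into serum proteins or cell membranes. However, losing chlorin would weaken transfer and reduce killing. It would not by itself create the observed effect, and any dark toxicity from released dye is present in the dark control too.

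A second possibility is direct excitation, since the light-only wells contain no chlorin. Its longest strong absorption band lies near 660 nm, about 150 nm short of the laser, and absorption at 808 nm is extremely weak. Two-photon excitation is negligible with an ordinary continuous beam. Residual absorption or stray red light would have to supply most of the lethal dose, which is the less likely explanation, although these controls do not strictly exclude it.

Finally, heating might not cancel if chlorin increases particle uptake. With the same PEG/folate coating, uptake should be broadly comparable, and chlorin adds almost no absorption at 808 nm. Heat also leaves individual particles too quickly for a modest uptake difference to turn a harmless exposure into one that removes two thirds of viability.

Yes, energy transfer from particles to chlorin is the reasonable conclusion from this result. Irradiating a matched dose of chlorin without an upconverting core would close the remaining gap. The claim should cover transfer in general, because viability cannot distinguish nonradiative transfer from emission followed by reabsorption.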